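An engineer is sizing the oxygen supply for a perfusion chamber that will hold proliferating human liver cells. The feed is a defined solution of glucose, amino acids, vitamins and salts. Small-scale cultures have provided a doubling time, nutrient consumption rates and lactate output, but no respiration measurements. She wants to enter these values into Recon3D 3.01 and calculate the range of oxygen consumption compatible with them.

Such rates arise as cells divide their nutrients between energy production and new material, including membranes. With no lipid in the feed, new acyl chains must be built from those nutrients.

The model expresses this accounting as S·v = 0, so every metabolite's production equals its consumption. Growth at rate μ consumes generic acyl groups (Rtotal, Rtotal2 and Rtotal3) at a combined rate cμ, where c is their content in biomass. Therefore, synthesis + outside supply = cμ.

In Recon3D 3.01, synthesis of these placeholders is zero. Closing sinks removes the outside supply and forces μ = 0, making the measured doubling time infeasible. Keeping the default triglyceride source permits growth but introduces fictitious fuel, distorting the oxygen estimate.

The synthesis term must therefore be added in the cytosol. Assuming equal shares and conserving CoA gives stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA. The remaining forms follow through Rtotal-CoA ↔ Rtotal2-CoA and Rtotal-CoA ↔ Rtotal3-CoA.

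Flux requires all four donors, so test each, choosing a producible isomer instead of linoleate. With sinks and demands closed, verify that zero uptake yields no ATP or carbon. Then impose the measurements and minimise and maximise oxygen uptake.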